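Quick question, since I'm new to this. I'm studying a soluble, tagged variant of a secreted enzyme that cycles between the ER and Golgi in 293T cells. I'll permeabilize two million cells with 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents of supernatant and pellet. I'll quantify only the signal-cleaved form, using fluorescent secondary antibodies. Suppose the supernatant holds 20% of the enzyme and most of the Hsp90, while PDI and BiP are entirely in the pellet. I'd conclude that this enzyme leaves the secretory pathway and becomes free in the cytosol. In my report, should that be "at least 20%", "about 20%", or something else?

Before choosing a qualifier, I need to know whether the errors all run one way. Some Hsp90 stays in the pellet, so cytosol is incompletely recovered, which tempts me towards "at least". But that only works if nothing else can deliver enzyme to the supernatant.

Counting only the signal-cleaved form excludes precursor that never entered the ER, provided the bands resolve. It doesn't tell me where the enzyme was when I added detergent. Fluorescent detection and equal cell equivalents should give a fair ratio, and ordinary washing removes secreted enzyme carried over in the medium. The tag might alter trafficking, but my claim concerns the tagged variant anyway.

What else does digitonin do? It opens membranes according to their cholesterol content. The ER has very little, while the Golgi has more, particularly on its trans side. A dose that spares the ER could therefore release some Golgi contents. PDI and BiP do undergo retrieval from the Golgi, but they reside overwhelmingly in the ER, so losing their small Golgi pools could be invisible. My cycling enzyme might easily have a fifth of its molecules outside the ER.

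Then there is the spin. At 16,000×g for ten minutes, I will pellet permeabilized cells and large organelles but can leave small transport vesicles suspended. Enzyme inside them would be signal-cleaved and appear alongside Hsp90 without ever having been free. Either route could supply much or all of my signal, so I have no lower bound.

I would write "about 20% was recovered in the digitonin supernatant", without calling it cytosolic. I'm confident these controls cannot establish that, although escape remains possible. Before claiming it, I would check that a soluble Golgi luminal protein such as Cab45 stays in the pellet, and that the released enzyme remains soluble after an hour at 100,000×g.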